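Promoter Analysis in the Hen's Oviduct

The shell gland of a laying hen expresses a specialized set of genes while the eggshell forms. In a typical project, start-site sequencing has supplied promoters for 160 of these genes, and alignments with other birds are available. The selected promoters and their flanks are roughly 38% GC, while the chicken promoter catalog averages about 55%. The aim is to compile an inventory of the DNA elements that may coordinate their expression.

The gap of 17 percentage points in GC content should shape the whole analysis. A background fitted to these loci treats AT-rich words as commonplace, so functional sites of that kind may not stand out enough to survive a search of all possible motifs. A catalog-wide background can bring them into view, although it may introduce artifacts and lose other motifs. Discovery therefore uses both, and composition is controlled at the testing stage.

**Preparation.** Retain one member of each group of recent duplicates. Examine 200 upstream bases before widening to 500, as extra sequence can weaken a signal.

**Discovery.** Estimate one background from several kilobases around the selected starts and a second from the entire catalog. Perform matching MEME runs, supplement them with a word enumerator such as Weeder, and carry forward every candidate from any run. Repeat with the most prominent motif masked, and with an equivalent length masked in controls. Masking alone should not be relied on to restore what the local model hides.

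**Scanning.** Locate matches to both new and published matrices. A more permissive cutoff is justified only if it raises the proximal peak with little gain in distant matches.

**Testing.** Calculate three p-values per motif, corrected for the number of motifs.

- For enrichment, p is the fraction of 10,000 dinucleotide-preserving shuffles with at least the observed site count. Fold enrichment is that count divided by the shuffle mean.
- For position, p = P(X ≥ k), where X follows Binomial(k + m, 0.5), k is the proximal count, and m is the count in the next upstream window of equal length.
- For conservation, p comes from a one-sided rank-sum comparison of site bases with all other promoter bases.

**Interpretation.** Motifs satisfying all three criteria rank highest. Plot the remainder, since GC gradients and narrowly placed elements such as TATA boxes can defeat the window test. Evidence from just one gene family establishes no best background or Markov order, so verify the settings on known elements before trusting a blank result.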